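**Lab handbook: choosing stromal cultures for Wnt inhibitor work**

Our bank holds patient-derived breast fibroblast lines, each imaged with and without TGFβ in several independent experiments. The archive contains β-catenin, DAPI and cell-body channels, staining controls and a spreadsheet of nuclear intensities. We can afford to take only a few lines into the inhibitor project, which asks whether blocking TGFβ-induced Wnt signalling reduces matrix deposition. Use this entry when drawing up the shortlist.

1. **Return to the images before ranking lines.** TGFβ may increase β-catenin cell-wide with no Wnt transcription, so choosing the brightest nuclei could commit us to blocking a response that never occurred.
2. **Measure the nucleus and the rest of each cell separately.** Subtract the matching secondary-only background from each mean, since residual background compresses ratios towards one.
3. **Divide corrected nuclear by corrected cytoplasmic intensity, cell by cell.** This is the decisive step, because it separates nuclear enrichment from general build-up.
4. **Compare with vehicle within each experiment.** Run APC and non-targeting siRNA controls to learn what a real response looks like, as no universal threshold exists.
5. **Shortlist lines in which both nuclear signal and ratio increase.** Extra collagen I, LEF1 or dephosphorylated β-catenin does not qualify a line, because each can rise without activation.
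6. **Verify candidates and one rejected line by TOP/FOP in matched serum.** Experience elsewhere is mixed, and imaging may overlook weak responses. Keep the reporter for the inhibitor work, since the ratio can miss transcriptional blockers such as ICG-001.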